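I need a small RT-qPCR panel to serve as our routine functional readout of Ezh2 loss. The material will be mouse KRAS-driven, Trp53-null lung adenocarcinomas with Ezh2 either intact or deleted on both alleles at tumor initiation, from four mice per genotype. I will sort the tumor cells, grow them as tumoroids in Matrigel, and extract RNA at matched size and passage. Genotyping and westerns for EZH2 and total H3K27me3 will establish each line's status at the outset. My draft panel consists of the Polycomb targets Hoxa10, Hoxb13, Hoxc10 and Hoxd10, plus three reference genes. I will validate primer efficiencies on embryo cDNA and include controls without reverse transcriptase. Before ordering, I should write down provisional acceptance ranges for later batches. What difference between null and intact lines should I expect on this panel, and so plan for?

Removing a repressor raises a transcript only if the remaining repression gives way and the cell has the activators to drive that gene. All four of my targets are posterior Hox genes, normally expressed in regions such as the caudal trunk, limbs and urogenital tract. Lung epithelium comes from the foregut and has kept them off since early development. Tumors can express them abnormally, but I have no assurance that these will.

Would deleting Ezh2 even uncover them? Both genotypes retain EZH1, which can sustain some H3K27me3 at the strongest Polycomb domains, and the Hox clusters are among those. PRC1 and DNA methylation can also maintain silence. My western could therefore show a large global loss of the mark while these particular loci stay shut. Choosing four genes of the same kind means that they may all fail together.

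The technical controls do not settle this. Matched size and passage limit culture effects, sorting removes most stromal RNA, and reactions without reverse transcriptase reveal genomic DNA. Embryo cDNA will show that the primers work, but it comes from cells that naturally express these genes. Deletion at initiation allows ample time for the mark to dilute, although it also allows selection for tumors that preserve essential silencing.

My best expectation is thus little or no consistent difference, with both genotypes near the detection limit and perhaps an occasional line expressing one gene strongly. Ratios between cycle thresholds in the mid to high thirties would mostly reflect sampling noise. An acceptance range demanding, say, tenfold induction could then reject perfectly good null batches. I am only moderately sure of this, but that is enough doubt to keep me from building a routine assay on these four genes.

I will hold the order and write down no required induction yet. First I will sequence RNA from the eight verified lines and choose well-detected Polycomb targets, from different gene families, that separate every null from every intact line. Their measured qPCR spread will set my ranges.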